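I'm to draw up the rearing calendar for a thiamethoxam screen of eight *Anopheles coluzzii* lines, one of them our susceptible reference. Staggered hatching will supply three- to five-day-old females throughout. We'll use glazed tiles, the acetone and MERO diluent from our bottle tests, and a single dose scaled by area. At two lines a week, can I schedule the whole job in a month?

Age drifting across the month is the obvious worry, but staggered hatching deals with it. What the calendar really rests on is that a dose requiring a helper ingredient will work on day one in a different setup. Such doses can shift greatly between formats, even at identical coverage.

For *Anopheles stephensi*, the shift on tiles is toward weakness, by about 10- to 200-fold for insecticides needing MERO, whereas those in acetone alone roughly hold their potency. The cause hasn't been identified, so I can't assume a correction factor for this species and compound. I could spend a month's mosquitoes watching every line survive.

I'll put calibration cohorts of the reference line ahead of the screen. The first will establish the MERO level, starting with tolerance of 2000 ppm alone. That must come first, because clothianidin's tile potency swings widely with MERO and thiamethoxam's may too. The second will cover 500 to about 0.006 mg/m² in fivefold dilutions, beside bottles to check for a gap. The third will refine the transition on independent coatings. I'll book the four screening weeks once I have a provisional dose, twice the LC99.9, with MERO, volume and timings fixed.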